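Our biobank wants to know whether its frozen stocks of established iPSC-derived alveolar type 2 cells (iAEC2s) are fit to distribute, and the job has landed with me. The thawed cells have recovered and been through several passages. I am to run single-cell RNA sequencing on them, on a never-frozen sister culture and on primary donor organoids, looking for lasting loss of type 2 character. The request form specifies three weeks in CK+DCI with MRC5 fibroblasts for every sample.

A quick run of that design could condemn good stocks for changes that happened in my own plates. The donor cells need MRC5, but iAEC2s respond to it within a week by losing SFTPC, with some becoming KRT17-positive transitional cells. Both iAEC2 groups would look less like the donor, and any real freezing damage would be harder to see.

So I'll amend the form to keep thawed and never-frozen iAEC2s feeder-free. I'll shorten their culture too, because they need only about a third as long to reach confluence, and lingering raises KRT8 and KRT17. Donor cocultures will go in 21 days before capture. Both iAEC2 groups will follow 14 days later, at 400 cells/µL in Matrigel. All will get CK+DCI and be harvested together at comparable density.

Thawed versus never-frozen is then my clean test of freezing. The donor comparison still includes feeder and timing differences, which I'll disclose. I can't assume every banked line responds alike, given how little has been tested, so I'll first check growth, SFTPC and KRT17 over a week with and without MRC5.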